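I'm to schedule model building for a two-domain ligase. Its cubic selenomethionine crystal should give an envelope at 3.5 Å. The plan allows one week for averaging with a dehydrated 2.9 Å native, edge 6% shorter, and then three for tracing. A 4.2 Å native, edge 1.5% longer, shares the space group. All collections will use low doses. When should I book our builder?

Radiation damage would be the usual concern, but the low doses make it a minor one.

What bothers me is that the timetable assumes a hinged molecule keeps its shape under compression. If it doesn't, one superposition can't match all its parts, and averaging blurs them. Losing 17% of the cell volume may well shift my domains. That's probably why such pairings can fail, and it could leave our builder with nothing to trace.

I'll give week one to the 4.2 Å native, because its cell is closer. I'll mask tentative helices after density modification and refine a near-identity operator. I can hope for a fold, but hardly side chains. Next I'll add a stage for placing each domain's averaged density separately in the 2.9 Å data by molecular replacement. I'll book the builder when phases from the combined placements make both domains interpretable.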